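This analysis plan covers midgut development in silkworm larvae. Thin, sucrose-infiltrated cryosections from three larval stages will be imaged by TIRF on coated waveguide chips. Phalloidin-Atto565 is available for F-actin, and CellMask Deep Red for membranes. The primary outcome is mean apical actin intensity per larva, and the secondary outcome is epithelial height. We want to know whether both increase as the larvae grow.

Actin intensity will come only from sections never exposed to CellMask, because combining it with phalloidin creates dense bright spots on waveguides that can inflate measurements. Epithelial height will come from adjacent sections stained with CellMask on separate chips, recorded after waveguide illumination has bleached the chip-bound dye to a steady background. Nuclear landmarks will link each pair, and we will not claim fine colocalization.

Since support for this precaution is qualitative, we will first compare phalloidin alone with the combination under identical settings. Spots with phalloidin alone will prompt a search for another cause.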